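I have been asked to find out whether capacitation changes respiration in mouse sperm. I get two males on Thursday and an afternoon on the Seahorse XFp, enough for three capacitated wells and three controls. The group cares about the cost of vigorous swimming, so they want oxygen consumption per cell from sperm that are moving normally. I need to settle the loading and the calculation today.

Tethering would restrict the movement we care about, so I will use uncoated wells. The probe encloses just 2 µl of the 200 µl, meaning that one million swimmers would put only 10,000 under it. I will load 8 × 10⁶ per well instead. That sounds suffocating, but mixing replenishes oxygen between readings, which I will verify in the raw trace. Afterward I will mix and count each well, then divide its rate by (sperm per µl × 2 µl). Dividing by the entire population would come out about 100 times too low.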